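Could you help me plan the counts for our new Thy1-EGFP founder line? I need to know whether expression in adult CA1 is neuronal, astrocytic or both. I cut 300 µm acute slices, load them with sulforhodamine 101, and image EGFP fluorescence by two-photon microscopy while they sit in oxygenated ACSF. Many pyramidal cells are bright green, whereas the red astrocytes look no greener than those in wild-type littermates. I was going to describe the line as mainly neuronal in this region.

Your reading is reasonable, and ordinary counting will test it. Dark astrocytes beside bright neurons can mislead when GFP is detected with antibodies in aldehyde-fixed tissue, where epitopes are probably masked and heated sections should be compared with unheated ones. You are recording the protein's own fluorescence in living slices. There is no fixation to reverse, so go ahead without retrieval.

1. Prepare transgenic and wild-type slices with the same recovery time and dye loading. Exclude unhealthy slices using criteria chosen beforehand.
2. Choose fields in the pyramidal layer and stratum radiatum by anatomy, without consulting the green channel. Collect stacks over a consistent depth range below the damaged surface.
3. Keep laser power and detector gain matched between animals, with enough sensitivity to register wild-type autofluorescence. Check channel bleed-through using an unloaded transgenic slice and a loaded wild-type slice.
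4. Outline astrocyte cell bodies from the sulforhodamine signal. Identify pyramidal neurons by position and shape in a transmitted-light image, so that neurons lacking GFP also enter the denominator.
5. Set a green threshold for each cell type from wild-type cells at comparable depths. Score cell bodies in individual optical planes, because a passing green dendrite can make an astrocyte appear positive in a projection.
6. Divide the number of GFP-positive cells of each type by all identified cells of that type. Calculate this for each mouse, and summarize across mice.

If the astrocytes remain at background while many neurons exceed it, report that detectable EGFP in adult CA1 is mainly neuronal. State how you set the threshold, and keep the claim to the region and age you sampled.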